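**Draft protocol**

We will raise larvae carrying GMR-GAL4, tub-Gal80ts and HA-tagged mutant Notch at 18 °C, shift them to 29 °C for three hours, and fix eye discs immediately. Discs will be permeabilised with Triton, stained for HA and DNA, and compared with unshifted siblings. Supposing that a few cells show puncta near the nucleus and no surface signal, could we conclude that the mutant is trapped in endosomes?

**Comments**

Leaky expression is the usual objection, and your unshifted siblings would expose it.

My concern is that an early snapshot is being read as a destination. Soon after a switch is thrown, any cells already responding contain mostly young protein, which may not have had time to travel. Their rarity can make them seem abnormal too.

Your puncta could therefore be ordinary new Notch, and you would report a defect that doesn't exist. In wing discs, even wild-type Notch appears after a two-hour release in lone cells, within perinuclear endoplasmic reticulum (ER) that is easily taken for endosomes. The sparseness probably reflects staggered escape from Gal80ts. Eye discs need their own check, but such cells would let you run a single-cell pulse-chase.

1. Add wild-type Notch at the same insertion site.
2. Induce for two hours, adjusting until labelled cells are present but separate.
3. Fix some immediately, and take full-height stacks with Calnexin for ER and Rab5 or Rab7 for endosomes.
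4. Chase the rest at 18 °C for 1, 2 and 4 hours.
5. Claim trapping only if the mutant stays in an identified compartment while wild-type protein moves on.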